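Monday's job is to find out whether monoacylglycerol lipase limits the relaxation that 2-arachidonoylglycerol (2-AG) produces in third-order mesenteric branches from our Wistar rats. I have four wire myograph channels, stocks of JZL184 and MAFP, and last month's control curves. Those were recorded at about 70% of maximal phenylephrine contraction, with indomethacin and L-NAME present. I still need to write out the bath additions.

My instinct is to use micromolar inhibitor to be safe, but the artery sets the upper limit. JZL184 beyond 300 nM or MAFP beyond 30 nM may lower tone directly, which I could mistake for a stronger 2-AG response. I will therefore start at those two concentrations, giving covalent inhibition 40 minutes to accumulate.

The first run gets no 2-AG. Two contracted segments receive vehicle and the others receive one inhibitor each, for a full curve's duration. Support for those limits is sparse, so any extra fading means I dilute the inhibitor. Adding phenylephrine would merely mask it.

Next come cumulative additions of 2-AG, from 1 nM to 10 µM. I will divide each fall in tension by the original contraction above baseline and multiply by 100. Curves with plateaus get compared by pEC50, and the rest by area.

I will believe the result if both inhibitors enhance 2-AG, neither enhances anandamide, and 3 µM capsazepine nearly abolishes the 2-AG response. If nothing shifts, longer incubation comes before more drug.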